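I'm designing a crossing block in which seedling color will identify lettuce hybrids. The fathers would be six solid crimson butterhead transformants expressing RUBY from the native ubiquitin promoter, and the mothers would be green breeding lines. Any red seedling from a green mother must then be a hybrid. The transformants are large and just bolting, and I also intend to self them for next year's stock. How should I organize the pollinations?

Reverse the direction for these plants. Solid crimson lettuce with that promoter appears to be largely male sterile, even when it is vigorous and its pollen is yellow. Your green mothers could give no hybrids, and selfing the transformants would probably provide just 0–50 seeds each.

Keep staggered wild-type plants in bloom beside them. Starting on the first day of flowering, brush wild-type pollen onto the crimson plants' stigmas, mark those heads, and harvest after about a fortnight. Leave some heads to self. Anticipate tens of seeds per line. Red no longer proves hybridity when the mother carries RUBY, so check parentage with a DNA marker.

For your original design, make new fathers with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, and score pink seedlings as carriers. Such plants usually self successfully. A father hemizygous at one locus will mark only half his hybrids.

The evidence for male sterility is limited, so try a few reciprocal crosses with each line before committing the whole block.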